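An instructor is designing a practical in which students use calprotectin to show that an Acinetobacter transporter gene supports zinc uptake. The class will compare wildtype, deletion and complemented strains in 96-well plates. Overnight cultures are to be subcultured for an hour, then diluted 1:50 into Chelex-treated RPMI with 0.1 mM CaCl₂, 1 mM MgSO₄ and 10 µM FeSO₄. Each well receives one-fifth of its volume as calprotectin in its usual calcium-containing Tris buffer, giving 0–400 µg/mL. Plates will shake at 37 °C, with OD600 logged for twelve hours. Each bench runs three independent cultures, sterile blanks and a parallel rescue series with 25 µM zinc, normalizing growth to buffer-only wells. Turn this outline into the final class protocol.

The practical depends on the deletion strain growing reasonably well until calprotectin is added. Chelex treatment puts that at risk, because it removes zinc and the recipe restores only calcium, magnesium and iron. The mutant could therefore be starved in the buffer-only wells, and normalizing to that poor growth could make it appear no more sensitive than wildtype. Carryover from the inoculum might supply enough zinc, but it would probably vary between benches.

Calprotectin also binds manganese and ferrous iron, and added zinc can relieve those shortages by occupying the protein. Rescue is therefore weak evidence, and there is an earlier question: would the strains differ at all if another metal limited growth? Iron is replaced here, but manganese is not. Wildtype starved of manganese gains little from its zinc transporter, so the gap could shrink or vanish. Zinc needs to be the only shortage.

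The highest calprotectin dose is about 17 µM heterodimer, each binding one manganese. The class medium should thus supply 25 µM MnCl₂ final, with no added zinc in the main series. Each bench follows the outlined subculture, dilution, doses and blanks for all three strains, runs the 25 µM zinc rescue in the same manganese medium, and normalizes twelve-hour growth to matching buffer-only wells. The mutant should fall behind and recover with zinc or complementation.

Because laboratories have had mixed outcomes, the instructor should pilot this for manganese tolerance and strain separation. Minimal basal zinc is warranted only if that plate shows a strain cannot grow even without calprotectin.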